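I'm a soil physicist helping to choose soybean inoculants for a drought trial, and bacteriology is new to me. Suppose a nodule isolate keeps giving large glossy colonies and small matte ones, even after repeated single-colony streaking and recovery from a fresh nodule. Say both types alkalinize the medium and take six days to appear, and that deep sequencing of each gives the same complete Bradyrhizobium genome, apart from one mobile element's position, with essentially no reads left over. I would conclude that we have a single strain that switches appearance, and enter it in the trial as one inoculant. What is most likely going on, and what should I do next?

Two colony types from a nodule first suggest two organisms, because slimy rhizobial colonies can carry a companion through repeated streaking. Six days of growth and an alkaline reaction fit Bradyrhizobium, but would not alone exclude a second slow grower. The sequencing is much stronger evidence. An unrelated companion should leave unassigned reads, and a second Bradyrhizobium strain should differ at many positions. An organism that resisted DNA extraction could be underrepresented, but it could hardly account for one colony type while leaving essentially no trace in deep sequencing.

A single strain that switches is therefore very probably the right reading. Glossiness usually reflects secreted polysaccharide, and a mobile element moving into or out of a relevant gene could change its production. That would explain why single colonies keep yielding both forms, although the element's position could also be incidental. Proving the mechanism is unnecessary for the trial.

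Between the plate and the root, the bacteria will be multiplied in broth, applied to seed and partly dried. Either form could gain ground along the way, and surface polysaccharide can influence both drying survival and nodulation. However, both forms reappear after purification and after recovery from a nodule, so separate treatments would probably become mixtures again. The switching is best regarded as a property of the inoculant being tested, and the practical need is simply to give every plot comparable material.

The isolate should go into the trial as one inoculant. Growing all batches from one frozen stock, and recording the proportion of glossy to matte colonies during the usual viable count at sowing, should be enough to make its performance interpretable.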